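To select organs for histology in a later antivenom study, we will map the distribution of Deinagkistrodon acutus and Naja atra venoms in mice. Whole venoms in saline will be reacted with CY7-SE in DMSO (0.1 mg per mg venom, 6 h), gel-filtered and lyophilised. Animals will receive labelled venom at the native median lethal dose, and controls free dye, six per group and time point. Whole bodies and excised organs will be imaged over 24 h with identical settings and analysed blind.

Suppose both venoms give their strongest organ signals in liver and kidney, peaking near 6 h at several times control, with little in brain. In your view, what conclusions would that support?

Your dye ratio supplies roughly 0.13 µmol per mg of venom, or about one dye per 7 kDa cobra toxin and three to seven per 25–50 kDa viper protein. Incorporation will be lower, because coupling in unbuffered saline is inefficient and competes with hydrolysis. Modifying lysines could reduce some activities, so the native lethal dose may not be equally potent. However, adding a kilodalton or two is unlikely to redirect most of the material between organs.

Timing matters for interpretation. Small proteins can be filtered within minutes and degraded within hours, so the 6 h signal will include labelled breakdown products. Free dye clears differently and is an imperfect baseline, but gel filtration and a severalfold excess make simple carryover an unlikely explanation.

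Your result would support liver and kidney as the main sites of accumulation and clearance of venom-derived material among the organs imaged, with little entry into brain. Both are sensible choices for histology, using unlabelled venom. Brightness does not establish injury, and dimness does not exclude it, so also sample the injection site, heart and lung, given these venoms' necrotic, cardiotoxic and haemorrhagic actions. Low brain signal is fully compatible with peripheral neurotoxicity.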